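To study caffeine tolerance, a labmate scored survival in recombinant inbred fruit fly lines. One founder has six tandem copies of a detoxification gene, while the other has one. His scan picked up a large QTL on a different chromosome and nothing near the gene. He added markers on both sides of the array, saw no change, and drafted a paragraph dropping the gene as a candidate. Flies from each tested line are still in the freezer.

Dropping the gene is premature. Extra markers sharpen the assignment of ancestry, but lines descended from the six-copy founder may have shed repeats while keeping those markers, which would dilute a real effect. He should measure copies in every tested line by quantitative PCR against a single-copy gene, and plot them by founder haplotype to see whether this happened. He should then regress survival on measured copies within each genotype at the large QTL, reporting both slopes with confidence intervals, because dosage may matter in only one background. Until then, he has only failed to detect a haplotype effect.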